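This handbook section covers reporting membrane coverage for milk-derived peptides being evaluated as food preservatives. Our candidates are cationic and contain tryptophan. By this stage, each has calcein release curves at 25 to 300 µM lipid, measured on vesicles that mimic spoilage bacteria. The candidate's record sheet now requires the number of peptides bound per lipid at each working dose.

Coverage calculated from release curves may overstate binding, because even well-fitted leakage coefficients can exceed tryptophan-derived ones severalfold. Evidence is sparse, so check each candidate.

1. Reproduce each incubation without dye, since partitioning can change non-monotonically with peptide and lipid.
2. Record emission spectra with 280 nm excitation, subtracting vesicle blanks to remove background.
3. Fit peptide in buffer with a log-normal band to fix the free position and width.
4. Fit samples with that band plus an adjustable one, because binding shifts emission blueward.
5. Multiply the reference concentration by the free-band amplitude ratio (sample/reference) to obtain free peptide. Report (total − free)/lipid.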